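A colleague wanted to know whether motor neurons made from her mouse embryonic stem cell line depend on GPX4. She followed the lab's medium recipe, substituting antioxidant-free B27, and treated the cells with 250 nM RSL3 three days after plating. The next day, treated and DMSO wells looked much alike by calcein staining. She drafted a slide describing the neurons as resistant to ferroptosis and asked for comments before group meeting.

The slide is premature, because the lab recipe also includes 0.1 mM β-mercaptoethanol (BME). Keeping it seems reasonable, since BME is known for supplying cysteine and RSL3 acts further down the pathway. Nevertheless, it can keep sensitive neurons alive at otherwise lethal doses, even with antioxidant-free B27.

She should divide one differentiation between media with and without BME, holding density and other supplements constant. The BME-free arm needs a thorough medium exchange and BME-free drug dilutions, and its DMSO wells must remain healthy. Both arms should receive twofold RSL3 dilutions from 2 µM to below 1 nM for 24 hours.

Percent viability is 100 × (treated − blank) / (vehicle − blank), with controls matched to each medium. Dividing the EC50 with BME by the EC50 without it gives the protection. Rescue by 1 µM ferrostatin-1, together with BODIPY-C11 oxidation in GFP-free cells, would identify any death as ferroptosis.

Reports of this effect are mixed, so she needs both curves before attributing survival to either the medium or the neurons.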